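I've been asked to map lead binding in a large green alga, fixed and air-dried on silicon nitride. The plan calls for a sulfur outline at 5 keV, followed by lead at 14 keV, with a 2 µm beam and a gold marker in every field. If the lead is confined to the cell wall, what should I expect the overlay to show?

Drift during the energy change is the obvious concern, but the marker lets me correct that.

What I can't correct that way is a change in the object itself. I'd be drawing a boundary with a probe that might move that boundary, and everything measured afterwards would belong to a different shape.

Ideally I'd see a bright lead rim on the sulfur edge, with weaker signal across the middle from the upper and lower walls. But fixed, dried cells on sapphire can shrink during 5 keV scans, perhaps from radiation dose. If my algae do likewise, the rim will land inside the outline, and I could mistake wall binding for uptake. That's only a suspicion. Results vary among labs, and a walled cell on another support may behave differently.

I'll test it by mapping a spare alga twice at 5 keV, with photographs before and after. A stable cell should keep its dimensions throughout. For the real specimens, I'll take a photograph, collect the 14 keV map with full spectra, and leave 5 keV until last, at the shortest dwell that shows an edge. Then I'll photograph again and compare the sulfur boundary with any zinc signal from the first scan. If they differ by more than about 2 µm, I'll take my outline from the zinc or the first photograph.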